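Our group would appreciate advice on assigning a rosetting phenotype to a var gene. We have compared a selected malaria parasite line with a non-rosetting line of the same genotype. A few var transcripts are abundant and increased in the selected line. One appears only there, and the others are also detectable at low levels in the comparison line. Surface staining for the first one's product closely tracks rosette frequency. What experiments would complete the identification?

Keep every abundant, enriched transcript on your shortlist, including those detectable in the comparison line. Selection acts on whole cells, so a second PfEMP1 displayed beside the adhesin can be exclusive to the selected line and track rosetting without causing it.

1. Use head structures to rank candidates, but exclude none.
2. Produce every candidate's NTS-DBLα in the first round, with each neighboring CIDR as a separate comparator and immunogen.
3. Measure binding to uninfected erythrocytes by flow cytometry after an hour on ice, starting at 100 µg/ml. Include established binding and non-binding domains.
4. Titrate IgG against each NTS-DBLα on rosettes at 0.1–100 µg/ml for an hour at 37°C, with an irrelevant-variant control.
5. Stain both lines with all the antibodies.

The adhesin is the variant supported by staining, binding and disruption together. One that stains but fails both functional tests is probably a passenger. If nothing binds, check folding and try other domains.

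Evidence for co-display is sparse, and you can examine it with cross-adsorbed antibodies in two colors. Even so, a few extra constructs cost far less than immunizing again.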